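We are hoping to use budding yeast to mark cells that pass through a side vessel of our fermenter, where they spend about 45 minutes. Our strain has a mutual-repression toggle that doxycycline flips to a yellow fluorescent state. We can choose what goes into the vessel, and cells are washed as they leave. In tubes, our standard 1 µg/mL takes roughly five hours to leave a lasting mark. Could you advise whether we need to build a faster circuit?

The time a toggle needs to switch depends on the inducer concentration at which it was measured. A dose that serves for continuous expression can be far too low for a brief pulse, so test stronger ones before rebuilding.

Cross 1, 2.5, 5 and 10 µg/mL with 15, 30, 45, 60 and 300 minutes, checking growth at each dose. Wash twice and allow several doublings without drug. A strain missing the feedback repressor, treated identically, should lose its signal. Otherwise, retained doxycycline or reporter may explain the mark.

Count individual cells brighter than the uninduced population, and find the shortest exposure at each dose that marks enough for your purpose. Keep raising the concentration until it stops helping or harms growth, then refine the timing and test persistence in fermenter medium.

A severalfold gain is possible, though that expectation rests on limited bacterial evidence and needs this check in yeast. Report time, dose, marked fraction and time since washing, and judge the circuit at a concentration your vessel can actually maintain.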